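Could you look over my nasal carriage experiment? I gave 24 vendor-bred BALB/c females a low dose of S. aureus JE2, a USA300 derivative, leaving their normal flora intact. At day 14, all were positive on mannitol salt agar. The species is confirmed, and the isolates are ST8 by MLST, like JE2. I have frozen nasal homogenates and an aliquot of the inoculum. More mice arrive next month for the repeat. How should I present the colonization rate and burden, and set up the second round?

Hold off on calling those isolates JE2. Vendor mice can arrive carrying their own S. aureus, even ST8, and the seven genes used for MLST cannot separate such residents from your strain. Residents may also block the inoculum, so your plates could look the same whether JE2 established in every mouse or in none.

Start with the freezer.

1. Replate the homogenates and pick colonies at random. The chance of missing a strain at frequency f among n colonies is (1 − f)^n, so 14 per mouse gives about a 95% chance of catching a 20% minority.
2. Sequence their spa repeat regions alongside your inoculum. This step matters most, because a different type points to another strain.
3. Confirm matches by whole-genome comparison or a validated JE2-specific marker, since you don't know what these mice carried on arrival.
4. Present the proportion of mice with confirmed JE2. For burden, multiply each animal's total CFU by the fraction of its typed colonies that match. Until then, write "ST8 S. aureus, origin unconfirmed."
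5. Map mismatches by cage, because clustering suggests prior carriage. If JE2 failed in carriers, the same dose might still work in noncarriers.

Then prepare for the repeat.

6. Take nonlethal nasal and fecal cultures before dosing, and freeze any isolates. Do this for every shipment, however clean the previous one was.
7. Drop cages containing carriers, or house and analyze them separately.
8. Keep sham-inoculated mice from that shipment in their own cages and check that they stay negative, since screening can miss carriers.
9. Type the recovered colonies as above, including any resident isolates to verify that your assay distinguishes them from JE2.

I can't tell you how likely this problem is. The evidence for ST8 residents is incidental and comes from one facility, and exclusion was inferred from failure to recover the inoculum. Your own typing will show whether it applies here.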